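Models of reaching are meant to divide our inconsistency into errors of planning and errors of execution. Many hold both noise levels steady, although planning noise probably swells during rapid learning. The fit then blames too much on execution, while reproducing the average learning curve nicely.

Whatever an analysis gets wrong by assumption, it tends to charge to something it is allowed to estimate.

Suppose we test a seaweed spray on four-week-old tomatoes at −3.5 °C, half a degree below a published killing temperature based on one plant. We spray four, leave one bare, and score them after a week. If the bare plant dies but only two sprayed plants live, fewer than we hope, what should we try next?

A stronger dose is tempting, but that treats a borrowed number as settled. Untreated survival is held at zero, as planning noise was held steady, and the spray, like execution noise, collects whatever is left over. We could spend months refining a useless product.

A reportedly lethal condition resting on one subject can spare half an untreated group, even when made slightly harsher. Our lone dead control adds little: against two survivors out of four, it gives a one-sided p-value of 0.6. Report that trial as inconclusive. Then repeat the same dose, budgeting for controls that live. About 26 randomised plants per group, chilled together, give an 80% chance of distinguishing 90% survival from 50%.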